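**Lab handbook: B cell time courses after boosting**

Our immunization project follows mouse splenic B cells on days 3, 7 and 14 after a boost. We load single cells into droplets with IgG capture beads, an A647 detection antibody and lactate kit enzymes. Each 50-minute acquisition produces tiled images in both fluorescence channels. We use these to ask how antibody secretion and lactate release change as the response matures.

Complete these steps before comparing days. Cells and kit together can extinguish A647, sometimes in half or more of occupied droplets. The affected share varies with the response, so it can distort a time course.

1. **Split live cells between kit-free and complete-mix droplets.** Keep beads and probe in both, and include the most activated sample. Standards without cells cannot expose this interaction.
2. **Prepare a scavenger control.** Pretreat cells for 30 minutes with about 10 mM N-acetylcysteine, and maintain it in complete-mix droplets. Protection supports oxidation as the cause. Take no biological measurements from this control, because cells and lactate chemistry may change.
3. **Prepare cell-free complete mix spiked with lactate.** This shows whether the enzyme reaction suffices to dim the probe.
4. **Acquire frames roughly ten minutes apart for all 50 minutes.** Include adjacent empty droplets, which reveal photobleaching.
5. **Export whole-droplet intensity, I.** A bead-to-droplet ratio can look normal while dye disappears. Score each cell as loss (%) = 100 × (first I − lowest subsequent I) / first I.
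6. **Derive the cutoff from occupied, kit-free droplets.** Use their median loss plus three standard deviations, so that it reflects our own noise.
7. **Review droplets exceeding it.** Tracking and stitching faults can mimic loss. The scavenger should bring their frequency back to baseline.
8. **Enter their IgG as unmeasurable, and tabulate their share by condition.** A zero would claim that the cell secreted nothing.
9. **Compare the remaining cells' secretor frequency and rates with the parallel kit-free sample.** Exclusion enriches for low lactate release and possibly for high IgG output. Where fading is common, the kit-free sample supplies that day's population IgG result.

Repeat this qualification whenever the dye or kit changes, since other pairings may behave differently.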